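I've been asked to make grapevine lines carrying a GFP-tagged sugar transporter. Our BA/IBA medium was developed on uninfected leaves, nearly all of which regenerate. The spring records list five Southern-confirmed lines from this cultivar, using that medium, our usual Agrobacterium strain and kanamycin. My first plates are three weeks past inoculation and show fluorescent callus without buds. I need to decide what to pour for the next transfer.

Good regeneration from uninfected leaves does not guarantee shoots from infected cells under selection, which may need different hormones. If this medium had only ever produced fluorescent callus, I would compare auxins in fine dose steps on inoculated explants. But the spring lines show that it already produces transgenic plants in this cultivar under our conditions, and three weeks is early for buds. I'll pour the usual BA/IBA plates, continue transferring every two weeks, and count independent fluorescent shoots as they appear.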